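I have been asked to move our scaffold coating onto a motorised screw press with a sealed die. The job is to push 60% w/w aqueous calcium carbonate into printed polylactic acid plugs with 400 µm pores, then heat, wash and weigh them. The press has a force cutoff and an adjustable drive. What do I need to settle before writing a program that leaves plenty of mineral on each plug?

My instinct would be to creep down at 2 mm/min and trust the force cutoff, but reaching the force doesn't guarantee a coating. With these materials in a mould that lets some water out, 1–5 mm/min coats sparsely, and uptake climbs until about 100 mm/min. My die is sealed, so I need to check whether that carries over.

First I'll compress a spare plug and set the cutoff below its yield force. I'll use another spare to look for overshoot at high speed, and try an earlier cutoff if I see any.

Then I'll press a few plugs each at 5, 100 and 200 mm/min, all to the same peak force. They must be heated, washed and dried identically, or I won't be able to attribute differences to speed. For each, I'll divide mass gained by final mass, and I'll section one per group. Should every group be sparse, heating is the first thing I'll try changing.

The program will use a speed at which mass gain has levelled off.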